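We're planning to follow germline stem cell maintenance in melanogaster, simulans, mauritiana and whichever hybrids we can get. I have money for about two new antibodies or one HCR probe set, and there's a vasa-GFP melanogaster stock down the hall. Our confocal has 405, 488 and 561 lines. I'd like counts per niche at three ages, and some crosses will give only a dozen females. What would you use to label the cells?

I'd buy an anti-Vasa that recognizes all three species, probably a rabbit polyclonal, and mouse anti-Hts (1B1), inexpensive from DSHB. Avoid the DSHB rat anti-Vasa. It misses simulans Vasa, which may be the only kind detectable in melanogaster/simulans hybrid germaria, so occupied niches can look empty even when older chambers stain.

Titrate Vasa from 1:500 in 488, with Hts at 1:20 in 561, DAPI in 405, and cross-adsorbed secondaries. Count Vasa-positive cells touching cap cells with an anterior spectrosome, using 1 µm steps.

- Add Lamin C in the Hts channel if cap cells are hard to recognize.
- Borrow anti-pMad if you need evidence of stem cell signaling.
- Choose HCR only if the antibodies fail, since vasa RNA alone won't identify stem cells.
- Keep vasa-GFP as a staining control, because it only labels crosses involving that stock.

Test germaria of all three species first. Expression may vary between crosses, so set exposures on hybrid germaria and confirm that empty niches lack spectrosomes. Four females per age is thin, so pool repeat crosses, score about ten germaria each, including empty ones, and treat females as your replicates.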